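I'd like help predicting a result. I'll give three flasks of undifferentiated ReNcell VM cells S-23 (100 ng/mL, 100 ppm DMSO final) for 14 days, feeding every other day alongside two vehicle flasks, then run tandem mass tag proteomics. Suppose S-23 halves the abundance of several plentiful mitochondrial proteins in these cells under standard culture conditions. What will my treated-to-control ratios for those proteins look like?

Your readout is the intensity of reporter ions released from everything isolated with each peptide, so it tracks that peptide's share of the labelled material plus any co-isolated background. Most background peptides will be unchanged and will pull the ratio towards one. If they supply 10% of the control signal, a true 0.50 reads as 0.55, and at 30% it reads as 0.65. They would have to dominate the signal to hide a halving. That is unlikely for plentiful proteins, which offer many strong peptides, especially if you fractionate.

You might also wonder whether two weeks in DMSO shifts the baseline. However, 100 ppm is only 0.01%, tenfold below the commonly used 0.1%, and your vehicle flasks receive the same exposure. Any modest solvent effect is shared by both groups and largely divides out. To mislead you, DMSO would have to suppress or strongly alter the response to S-23, which is implausible at this dose.

Normalisation could hide a little of the decrease, because equal loading measures each protein as a fraction of the total. Even if these proteins made up 5% of the total, halving them would only move the ratio to about 0.51. If S-23 did nothing, you would see ratios scattered around one, since none of these effects would selectively halve those proteins.

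You should therefore see clear decreases, with treated-to-control ratios of roughly 0.55 to 0.65 using MS2 quantification, or nearer 0.50 to 0.55 using SPS-MS3. That corresponds to log2 changes of about −0.6 to −1. All three treated flasks should sit below the vehicle flasks for those proteins, while most of the proteome stays near one.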